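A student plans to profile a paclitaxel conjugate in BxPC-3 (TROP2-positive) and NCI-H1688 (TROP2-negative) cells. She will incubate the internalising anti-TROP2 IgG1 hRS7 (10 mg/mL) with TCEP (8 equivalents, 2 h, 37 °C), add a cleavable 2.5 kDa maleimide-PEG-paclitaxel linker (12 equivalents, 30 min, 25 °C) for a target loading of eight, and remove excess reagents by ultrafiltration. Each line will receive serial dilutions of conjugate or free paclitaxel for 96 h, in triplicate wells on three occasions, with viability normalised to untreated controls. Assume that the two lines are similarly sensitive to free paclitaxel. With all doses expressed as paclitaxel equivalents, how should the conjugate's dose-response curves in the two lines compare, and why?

Paclitaxel tethered to an antibody cannot diffuse into cells, so its activity depends mainly on TROP2 binding, internalisation and linker cleavage. Could reduction and eight bulky linkers spoil that binding? They would have to unfold or cover the antigen-binding sites. Under these mild conditions, TCEP opens the four interchain disulfides and leaves the buried ones that stabilise each domain. The eight resulting thiols lie at the hinge and the base of the Fab arms, several nanometres from the binding loops, and noncovalent contacts keep the chains together. Flexible 2.5 kDa linkers there should have little effect on binding.

BxPC-3 cells will therefore take up the conjugate efficiently and release paclitaxel inside, whereas NCI-H1688 cells receive it only through nonspecific uptake or release into the medium. Since both respond similarly to free drug, the difference reflects delivery.

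The BxPC-3 curve should lie clearly to the left, with a lower IC50, while NCI-H1688 should lose viability only at substantially higher conjugate doses.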